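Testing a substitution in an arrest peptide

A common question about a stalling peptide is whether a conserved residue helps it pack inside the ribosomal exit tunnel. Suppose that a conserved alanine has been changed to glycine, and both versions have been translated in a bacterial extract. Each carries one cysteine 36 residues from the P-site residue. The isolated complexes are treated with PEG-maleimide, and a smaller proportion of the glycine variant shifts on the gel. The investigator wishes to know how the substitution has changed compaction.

These lanes establish only a difference in accessibility. Position 36 may be outside the tunnel in both chains, where labelling reaches a plateau that depends on the construct. An extended chain can plateau at roughly half the level of a compact one, so equating weak labelling with tight packing can reverse the conclusion.

Compaction is inferred from where protection begins.

1. Prepare single cysteines at about 20, 25, 30, 35, 40 and 45 in both peptides. Widen the series if it lacks a protected floor or an exposed plateau.
2. Treat all isolated complexes with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Quench, precipitate the peptidyl-tRNA and run the gel.
3. Calculate f = shifted/(shifted + unshifted) after background correction, and divide each value by that peptide's own plateau.
4. Report the interval in which the ratio passes one half, and confirm that protected sites become reactive after RNase release.

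The peptide with more protected residues is the more compact, whatever the height of its plateau. Include known compact and extended references, because boundary positions established for one peptide may not transfer to another.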